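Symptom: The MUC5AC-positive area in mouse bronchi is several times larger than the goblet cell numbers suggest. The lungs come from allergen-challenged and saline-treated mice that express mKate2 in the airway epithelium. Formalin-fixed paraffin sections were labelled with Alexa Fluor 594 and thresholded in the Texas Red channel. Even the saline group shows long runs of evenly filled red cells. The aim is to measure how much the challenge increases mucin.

Likely cause: The reporter is still fluorescent. Formalin, wax and dewaxing can leave mKate2 visible without antibodies or antigen retrieval, and Texas Red filters collect it together with the dye. Its filled cell bodies are easily mistaken for autofluorescence.

Check: Take a spare section through dewaxing and rehydration, add only DAPI, and image all channels you might use. Do the same for reporter-negative lung with the same challenge and processing, since injury can alter background. Hold exposure and display constant. Additional epithelial signal in the reporter lung points to mKate2. The fraction that survives has not been measured, so no standard correction applies.

Remedy: Stain fresh sections using Alexa Fluor 647 and excite near 640 nm. Choose the cutoff from the controls, making sure that bleed-through from the reporter-only slide contributes almost no area. Verify staining specificity in reporter-negative lung. You can also compare a DAPI-only section with periodic acid-Schiff on its neighbour to relate expressing cells to mucin.

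Avoid: A higher threshold will not separate equally bright signals, and masking reporter cells may erase real mucin.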